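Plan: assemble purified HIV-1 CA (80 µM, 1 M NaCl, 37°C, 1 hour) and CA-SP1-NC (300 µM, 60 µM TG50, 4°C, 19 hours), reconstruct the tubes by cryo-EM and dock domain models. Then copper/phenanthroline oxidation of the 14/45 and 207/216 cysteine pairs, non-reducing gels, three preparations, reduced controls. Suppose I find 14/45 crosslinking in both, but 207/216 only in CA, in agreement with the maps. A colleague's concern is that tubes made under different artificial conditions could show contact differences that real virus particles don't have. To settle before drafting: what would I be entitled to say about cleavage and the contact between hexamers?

Both cysteine pairs were designed around mature CA assemblies, and they rely on close, suitably oriented residues and access to oxidant. The precursor adds NC thiols and nucleic acid, which might interfere with oxidation. Its successful 14/45 crosslinking largely dismisses that concern, and the maps independently support a structural reason for the missing 207/216 link.

The 14/45 result also identifies the material. These precursor tubes have mature-like contacts within their hexamers, unlike the immature Gag lattice. They therefore model CA with SP1-NC still attached, and should not be described as immature particles.

The colleague's concern would overturn the interpretation if salt, temperature or tube curvature alone created the contact difference. For CA this is unlikely, since the threefold contact is an established feature of mature cores and tolerates their varying curvature. The precursor is less certain, but an attached SP1-NC segment tethered to nucleic acid directly constrains the C-terminal domain that makes this contact. Preserved hexamers with a selectively altered contact fit that explanation well, although the comparison does not strictly separate construct from conditions.

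The draft can state that, in assembled tubes, mature-like hexamer contacts form without cleavage, whereas the mature threefold contact between hexamers is detected only with CA lacking SP1-NC. This supports a model in which cleavage downstream of CA allows that contact to form. It does not identify the responsible cut or establish the sequence in virions. Protease treatment of precursor tubes in unchanged buffer would test causation, and 207/216 crosslinking in cleavage-site mutant particles would extend the claim to virus.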